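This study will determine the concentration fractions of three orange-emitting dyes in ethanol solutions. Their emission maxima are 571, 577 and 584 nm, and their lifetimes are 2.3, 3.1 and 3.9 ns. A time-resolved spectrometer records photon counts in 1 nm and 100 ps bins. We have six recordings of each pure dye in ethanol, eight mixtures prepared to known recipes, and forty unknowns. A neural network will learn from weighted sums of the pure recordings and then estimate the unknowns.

The central decision in this plan is to normalize each wavelength separately, after excluding weak channels. One factor for the whole matrix would leave small spectral differences for the network to rely on. Real solutions depart slightly from summed spectra, and those departures get credited to whichever dye they resemble. A minor dye can then be reported as nearly absent. Neither a convolutional network nor a linear fit of the full matrix should be expected to cure this.

**References.** We will subtract background from all recordings and crop each decay to the 10 ns following its peak. Dividing each pure recording by its concentration, at equal exposure, gives P_k and preserves the dyes' relative brightness.

**Training mixtures.** We will calculate M = Σ f_k P_k across the full range of fractions, drawing different replicate combinations. This must precede normalization for the labels to stay correct.

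**Wavelength mask.** We will fit lifetimes channel by channel and cut the faint edges where replicates begin to disagree widely. Otherwise, normalization would inflate their noise. The mask will then stay fixed.

**Network input.** Within every matrix, synthetic or measured, a smooth polynomial through the channel maxima will define A(λ). We will form X(λ,t) = M(λ,t)/A(λ), confirm that each decay starts close to 1, and flatten X for training or prediction.

**Validation.** Held-out sums share the training set's assumptions and cannot expose the bias. Accuracy will therefore come from the eight known mixtures, analyzed under both normalizations and inspected for lost components. Overlays against matching sums will show whether spectra or per-channel lifetimes carry over better. Lifetime phasors corrected for brightness will supply a second estimate.

**Scope.** Support for this default is narrow, and the separate contributions of masking and normalization are unknown. It is not intended for dyes with well-separated spectra or nearly equal lifetimes.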